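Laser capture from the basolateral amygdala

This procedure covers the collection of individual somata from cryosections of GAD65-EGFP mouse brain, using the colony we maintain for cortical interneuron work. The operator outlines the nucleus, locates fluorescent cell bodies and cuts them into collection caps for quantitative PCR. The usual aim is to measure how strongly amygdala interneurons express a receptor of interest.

1. Stain spare sections from several mice for CaMKII and calculate the positive fraction of green cells, p. Roughly a third may be principal neurons here, although evidence is limited.
2. Capture at least N/(1 − p) somata for N interneurons, to cover exclusions.
3. Keep each soma separate, because pooling by fluorescence irreversibly mixes excitatory and inhibitory RNA.
4. Classify each by Slc17a7 versus Gad1, Gad2 and Slc32a1, because the line's cortical selectivity does not carry over.
5. Report inhibitory, excitatory and unresolved samples separately, so that receptor expression is attributed correctly.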